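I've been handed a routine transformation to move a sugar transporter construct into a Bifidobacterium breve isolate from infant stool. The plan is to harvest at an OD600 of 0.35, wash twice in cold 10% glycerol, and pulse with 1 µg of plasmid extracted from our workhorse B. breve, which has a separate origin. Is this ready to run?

The DNA will be labelled by one cell and judged by another, and only a species name connects them. Defences that distinguish self from foreign differ between strains. The wrong label may leave vulnerable sites open, and probably invites additional cutting.

So the workhorse's methylation might cost me colonies in the isolate. I would then blame the transporter or my competent cells, and spend weeks fixing the wrong thing.

It isn't ready. Another strain's methylation can be worse than none, and I have no grounds to expect partial protection. Since the workhorse wasn't made from this isolate and has no verified match, I'll move the checked construct into dam⁻ dcm⁻ E. coli, purify it, and use 1 µg of that. I'll go back to the workhorse only if its plasmid beats unmethylated DNA in the isolate itself.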